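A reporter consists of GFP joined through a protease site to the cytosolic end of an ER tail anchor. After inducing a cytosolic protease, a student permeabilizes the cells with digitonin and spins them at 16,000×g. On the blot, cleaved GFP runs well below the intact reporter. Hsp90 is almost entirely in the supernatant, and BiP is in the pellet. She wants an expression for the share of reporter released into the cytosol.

Begin with what can contribute to a band in this supernatant. For equal cell equivalents, its signal is S = F + V, where F is free protein and V is protein carried by membranes too small to pellet.

For a protein that enters the ER lumen, V can be large. Transport vesicles remain suspended at 16,000×g even when BiP pellets, and enclosed cargo can be the same size as released cargo. S then only sets a ceiling on F, and separating the terms takes ultracentrifugation and an accessibility test.

Here, GFP is made in the cytosol and stays on the cytosolic side of the membrane. It never enters the lumen, so vesicles cannot enclose it. Cleavage removes its anchor, and any reporter still anchored to a vesicle runs as the larger band. For the cleaved band, therefore, V = 0 and S = F.

The Hsp90 distribution shows that extraction was nearly complete, so the ordinary calculation applies:

Released share = cleaved GFP in the supernatant / (cleaved plus intact reporter in both fractions).

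She can calculate this from her existing blot, provided the bands are unsaturated.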